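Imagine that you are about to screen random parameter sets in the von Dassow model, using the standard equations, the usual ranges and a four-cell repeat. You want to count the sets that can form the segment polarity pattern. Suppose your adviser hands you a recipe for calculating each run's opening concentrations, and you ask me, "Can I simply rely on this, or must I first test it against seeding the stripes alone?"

If it is the following recipe, you can rely on it. For each parameter set, hold EN and HH at zero and solve for the levels at which ci, CI, CN, ptc and PTC stop changing. Load those into every cell except the en cell, where they remain zero. Give one cell wg at 1, and its posterior neighbor en and EN at 1. Equilibrate WG inside and outside the cells for that wg pattern, and leave the rest empty.

Why am I so definite? You are working in exactly the system where the effect is established. Seed only the stripes, and most sets that could pattern get counted as failures. Supply the ci and ptc subnetwork, and your successes rise by a factor of about six.

Now, don't take the remaining failures as a sign that the recipe is broken. Even among sets that satisfy the approximate bistability rules, around six in ten still won't pattern. You need no preliminary comparison, so build this start for every set and run your screen.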